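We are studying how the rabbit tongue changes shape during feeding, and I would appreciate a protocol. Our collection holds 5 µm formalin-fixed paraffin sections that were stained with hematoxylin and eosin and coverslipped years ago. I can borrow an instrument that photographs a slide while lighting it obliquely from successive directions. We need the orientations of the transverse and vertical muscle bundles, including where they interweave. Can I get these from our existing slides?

Yes, those slides are suitable for computational scattered light imaging as they stand. Preparation stage becomes important when someone needs orientations in the gray matter of nervous tissue. That signal is largely lost after xylene and only partly regained with staining, so those sections should be imaged before their paraffin is removed. Your target is muscle, for which stage matters much less. You have no reason to recut blocks or lift coverslips.

1. Choose slides with flat, intact tissue. Wipe the outer glass and note any scratches, since these and dust can produce false signals.
2. Arrange the light to strike the section at about 45°.
3. Adjust exposure on the stained tongue itself, making sure that no lighting direction saturates the camera.
4. Record a whole turn in steps of 10–15°, without moving the slide or altering exposure.
5. Record a diffuser at every angle you used. Blur and normalize each diffuser image, then divide the corresponding tongue image by it to correct uneven lighting.
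6. Extract each pixel's intensity across the turn and locate peaks separated by roughly 180°.
7. Convert each pair to an orientation using (φ₁ + φ₂)/2, modulo 180°. For example, peaks at 20° and 200° would mean a bundle lying at 110°.
8. Keep every clear pair where a pixel has several, because these identify interweaving bundles.
9. Overlay the map on a brightfield image. Confirm that it follows plainly visible bundles, and compare adjacent sections where you have them.

The angles describe directions within the section plane. Collagen and other aligned structures can also contribute, so use the stain to restrict your measurements to muscle. When comparing animals, use slides at the same preparation stage, as your stained collection already allows.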